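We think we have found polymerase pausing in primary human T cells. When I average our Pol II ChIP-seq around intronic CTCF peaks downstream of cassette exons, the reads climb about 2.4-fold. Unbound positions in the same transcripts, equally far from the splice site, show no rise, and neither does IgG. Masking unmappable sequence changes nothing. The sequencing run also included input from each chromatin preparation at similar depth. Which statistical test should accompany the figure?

Test whether ChIP reads per input read differ between the two site sets. Input alone can climb two- to threefold at these CTCF sites, probably through easier fragmentation and recovery, and all your checks can miss that.

Process ChIP and input identically, deduplicate before pooling, and bin the read midpoints. Plot ChIP and input at CTCF sites (Ct, It) and at controls (Cc, Ic). Calculate R = (Ct/It)/(Cc/Ic), with Fisher's exact test on [[Ct, It], [Cc, Ic]] for each bin. Repeatedly permute site labels, keeping ChIP and input together, and lower your threshold if well over 1% of permuted bins give P < 0.01. Make sure transcription start sites remain enriched after division.

Should R stay close to one, report no detectable enrichment beyond input, which leaves room for pausing at a few loci. Should it exceed one, rule out a dip in input, and remember that active promoters and heavily transcribed genes can enrich spuriously. A Pol II knockout is not viable, so seek independent confirmation. Use the word "pausing" only if GRO-seq or similar data show a sense-strand peak at the same position.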